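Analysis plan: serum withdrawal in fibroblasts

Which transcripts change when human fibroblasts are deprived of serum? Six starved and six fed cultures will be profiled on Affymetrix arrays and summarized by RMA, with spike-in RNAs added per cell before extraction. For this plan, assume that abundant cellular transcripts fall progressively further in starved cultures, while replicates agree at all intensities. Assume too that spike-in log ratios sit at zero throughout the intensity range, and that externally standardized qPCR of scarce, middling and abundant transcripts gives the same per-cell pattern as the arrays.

A log ratio that drifts with intensity after RMA ordinarily deserves suspicion. Such drift is usually best read as technical, since it also turns up between replicates, and when it varies among arrays it hides real changes and creates spurious ones. The normal remedy is to fit a lowess curve for each array on about 5,000 shared rank-invariant probe sets and subtract it.

Under this plan's assumptions, however, the drift is biological. The spike-ins pass through the same extraction, labeling and hybridization without drifting, and qPCR recovers the pattern independently of the arrays. A fitted curve would absorb that real response, and subtracting it would erase part of what we want to measure.

The analysis will therefore follow the usual course.

1. We will summarize all twelve arrays together by RMA and complete routine quality checks.
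2. We will display the starved-minus-fed difference in mean log2 expression against the average of the two means, overlaying the spike-ins and marking the genes assayed by qPCR.
3. We will document replicate agreement with the same kind of display for each array against a reference, defined as each probe set's mean with the three highest and three lowest values omitted.
4. We will set aside spike-in and other control probe sets, so that only cellular transcripts are tested.
5. We will run moderated t tests on the unaltered RMA values and control the false discovery rate at 5%.
6. We will tabulate each gene's fold change, adjusted p value and average intensity, letting readers see how the response relates to abundance.

We will retain the standard analysis and report the greater decline of abundant transcripts as part of the response to serum withdrawal.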